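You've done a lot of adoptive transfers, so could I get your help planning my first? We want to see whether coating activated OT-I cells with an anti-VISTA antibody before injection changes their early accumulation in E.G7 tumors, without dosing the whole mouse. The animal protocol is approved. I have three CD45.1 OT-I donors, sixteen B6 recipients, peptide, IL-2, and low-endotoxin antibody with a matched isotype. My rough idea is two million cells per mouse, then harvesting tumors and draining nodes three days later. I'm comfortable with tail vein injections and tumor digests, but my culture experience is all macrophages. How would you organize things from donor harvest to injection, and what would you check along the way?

I'd activate for two days, expand in IL-2 and inject on day 5. Keep the cultures dense, or you may have nothing to coat: activated mouse CD8 cells can lose surface VISTA within a day below about 3 million/mL. That threshold is approximate, so first pilot 0.5, 1, 2, 3 and 5 million/mL with one donor. Stain for VISTA on days 0, 2, 3 and 5, using myeloid cells as a positive control, and pick the lowest density that preserves staining and viability.

Culture spleen and lymph node cells at 3 million/mL with 10 nM OVA peptide in complete RPMI containing 10% FBS and 50 µM 2-mercaptoethanol, which mouse T cells need. Expect clumps of large blasts by 48 hours. Wash and reseed at your chosen density in 50 to 100 U/mL IL-2, at 200 µL per well in 96-well plates. Never split below that density, and replace half the medium at least daily, since they exhaust it much faster than macrophages. One donor should supply the 50 million you'll want, allowing for losses, but check the pilot yield.

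Implant about a million E.G7 cells subcutaneously 7 to 10 days before transfer, so before starting the main culture. Randomize by tumor size, eight mice per group.

On transfer day, look for about 90% viability and mostly CD8+ Vα2+ CD44-high cells, and confirm VISTA before coating. Split one pool and coat with antibody or isotype at 10 µg/mL and 10 million cells/mL for 30 minutes on ice. Wash twice, filter, recount and resuspend at 2 million per 200 µL PBS. Inject within an hour, alternating groups. Confirm coating with a fluorescent secondary, and check again after 4 and 24 hours at 37°C, keeping these cells dense too. If the coat disappears quickly in the pilot, favor a 24 hour harvest, which also better separates entry from proliferation.

At harvest, use counting beads to report live CD45.1+ CD8 cells per gram of tumor and per node. Take spleens too, because coated cells can be cleared through Fc receptors, which a nonbinding isotype won't control for. If numbers drop everywhere, repeat with Fc-silent antibody or F(ab')2 before concluding that homing changed.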